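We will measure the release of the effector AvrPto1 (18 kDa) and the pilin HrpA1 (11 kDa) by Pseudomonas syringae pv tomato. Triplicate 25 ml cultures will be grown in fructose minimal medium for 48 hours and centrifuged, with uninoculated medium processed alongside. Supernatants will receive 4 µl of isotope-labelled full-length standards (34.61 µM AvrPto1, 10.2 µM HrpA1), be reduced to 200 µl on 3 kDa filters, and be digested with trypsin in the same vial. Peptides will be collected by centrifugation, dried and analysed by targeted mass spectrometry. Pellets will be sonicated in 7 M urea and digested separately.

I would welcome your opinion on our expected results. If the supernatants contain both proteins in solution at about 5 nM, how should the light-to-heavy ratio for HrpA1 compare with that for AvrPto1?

Isotope dilution compares each protein with a chemically equivalent standard. Concentrating 25 ml to 200 µl could lose protein on or through the filter, but the full-length standards are added beforehand and share those losses with the soluble native proteins. Signal may fall while the ratios hold, and even 10% recovery would leave picomoles, ample for targeted detection.

Each supernatant contains about 125 pmol of each light protein. The spike supplies 138 pmol of heavy AvrPto1 and 40.8 pmol of heavy HrpA1. Expect light-to-heavy ratios of about 0.90 for AvrPto1 and 3.1 for HrpA1. The HrpA1 ratio will thus be about 3.4 times higher, simply because it receives less standard.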